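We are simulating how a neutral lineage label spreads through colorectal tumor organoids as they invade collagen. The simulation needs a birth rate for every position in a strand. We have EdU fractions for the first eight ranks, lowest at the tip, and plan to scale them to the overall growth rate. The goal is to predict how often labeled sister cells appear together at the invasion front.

Measure G2/S at each rank before assigning birth rates, counting G2 as cytoplasmic cyclin B1 without phospho-histone H3.

To see why, let cells pass through the cycle at rate J(x), at distance x from the tip. If they stay put, S ≈ J·T_S and G2 ≈ J·T_G2, where T denotes phase duration. Then G2/S ≈ T_G2/T_S, which is constant for uniform durations.

If G2 cells instead advance at speed v, a cell leaving S at x divides near x − v·T_G2. The ratio rises tipward, and leaders may divide most despite minimal EdU. Your simulation would place sisters too far back. Two-color FUCCI sums S and G2, concealing the shift.

Displacement also grows with G2 age. After EdU pulses of 15 to 120 minutes and immediate fixation, unlabeled G2 cells should therefore lie ahead of labeled ones.

Set births per cell to M(x)/T_M, using the raw phospho-histone H3 fraction. Support for drift varies among laboratories, and mitosis may last longer at some ranks, so check these rates against filmed divisions per cell-hour.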